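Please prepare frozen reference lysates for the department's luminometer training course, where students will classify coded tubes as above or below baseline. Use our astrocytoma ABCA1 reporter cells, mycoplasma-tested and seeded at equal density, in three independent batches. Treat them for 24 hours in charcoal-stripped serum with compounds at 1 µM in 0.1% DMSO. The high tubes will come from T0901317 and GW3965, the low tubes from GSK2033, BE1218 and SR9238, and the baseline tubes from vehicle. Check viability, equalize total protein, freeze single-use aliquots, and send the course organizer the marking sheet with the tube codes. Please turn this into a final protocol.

What students need is a marking sheet that matches what their tubes actually read. T0901317 and GW3965 give me little concern, since both should induce an ABCA1 reporter strongly through LXR at 1 µM over 24 hours. Matched DMSO, viability checks and equal protein cover solvent effects, toxicity and cell number, while single-use aliquots avoid repeated thawing.

I am less sure of the low tubes. GSK2033, BE1218 and SR9238 should suppress LXR activity, but reading below vehicle requires basal activity to suppress. Charcoal stripping removes some of the lipids that support it, so the baseline may already be near the floor. Inverse agonists can repress further by recruiting corepressors, but how far depends on the cell and promoter, and one could read flat or even high. Because these compounds share a target, they could also disappoint together. Three batches would simply reproduce that problem, and a key written from compound names would penalize students for reading correctly. Measuring the finished material settles this cheaply and also captures any loss on freezing.

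I will seed three independent batches of mycoplasma-tested cells at equal density and treat them for 24 hours in charcoal-stripped serum with each compound at 1 µM in 0.1% DMSO, or with vehicle alone. After checking viability, I will lyse in reporter lysis buffer, equalize protein and freeze coded single-use aliquots at −80°C. Before writing the key, I will thaw three aliquots of every preparation and read them on the course luminometer against vehicle from the same batch. Only preparations whose readings all lie at least twofold above or below vehicle will be issued as high or low, and if no low preparation qualifies, I will substitute vehicle lysate diluted fourfold in lysis buffer, verified the same way and recorded as a dilution. The organizer will then receive the codes with their measured classifications.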